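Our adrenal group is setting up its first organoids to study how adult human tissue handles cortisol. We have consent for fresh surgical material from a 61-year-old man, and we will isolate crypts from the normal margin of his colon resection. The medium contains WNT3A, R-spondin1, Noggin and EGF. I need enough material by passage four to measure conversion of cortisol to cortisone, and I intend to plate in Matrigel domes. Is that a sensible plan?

Matrigel domes are the standard way to start organoids, but they serve adult human adrenocortical cells poorly. Those cells divide little and rely on aggregating, which gel probably obstructs, so they are grown in suspension. Your cells, however, come from colonic crypts, whose stem cells can each build an organoid within a matrix. Go ahead with domes. Mix the crypts into cold Matrigel, let the drops set at 37°C and add complete colon medium. Feed every two to three days and split roughly weekly until passage four.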